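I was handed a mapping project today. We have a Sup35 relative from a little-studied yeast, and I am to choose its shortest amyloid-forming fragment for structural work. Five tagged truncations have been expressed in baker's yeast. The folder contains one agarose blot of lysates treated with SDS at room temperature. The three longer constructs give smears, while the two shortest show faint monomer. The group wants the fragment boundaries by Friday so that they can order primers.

My boundary depends entirely on whether those two short fragments are really negative, and this blot cannot tell me. An unfamiliar amyloid may stay out of agarose until boiled. Trimming a protein can change that behavior, so the longer constructs cannot vouch for the shorter ones. I could end up mapping gel entry and overlooking the very fragment we want.

I will remake all five lysates, spin gently, and divide each in 1% SDS with 50 mM DTT. One portion gets 7 minutes on the bench and the other gets 7 minutes in boiling water. I will run them as neighbors, transfer the wells too, and include a soluble protein and an ordinary prion that must melt.

Any fragment with a polymer smear in either portion stays on my list, whether or not heat reduces it to monomer. The precedent is only one ortholog, so I will also check cells for thioflavin T-positive, hexanediol-resistant assemblies. Then we can order primers for the shortest supported fragment.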